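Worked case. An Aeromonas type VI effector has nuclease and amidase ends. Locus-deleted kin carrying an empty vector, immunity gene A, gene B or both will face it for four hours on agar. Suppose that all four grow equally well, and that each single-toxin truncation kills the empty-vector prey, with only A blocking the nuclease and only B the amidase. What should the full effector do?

Unequal growth could distort survivor counts, but these prey grow alike. The design does rely entirely on the producer's own species, which can sometimes withstand a delivered toxin even without immunity. That domain then looks inactive and its immunity gene dispensable.

For a pair to be hidden in this way, however, one domain must leave kin unharmed. Here both truncations kill, and a different gene stops each, so self-competition already resolves both pairs. Expect the full effector to deplete prey carrying the empty vector or either gene alone, and to spare those carrying both. Run the kin competition as planned and compare log-transformed counts. The map needs no second species.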